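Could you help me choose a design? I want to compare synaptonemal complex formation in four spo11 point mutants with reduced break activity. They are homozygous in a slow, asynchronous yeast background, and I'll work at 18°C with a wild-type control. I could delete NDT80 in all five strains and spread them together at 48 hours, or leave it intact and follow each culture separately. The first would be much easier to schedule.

The easier design lets a process run on for a long time and records only where it ends. Any shortfall that can be made good during that time will look smaller than it was. Formulation scientists see this when they digest a drug's oily carrier: drug drops out of the watery phase within minutes, then partly returns, possibly as a temporary overload passes. Their endpoint hides much of the drop.

Your mutants can recover during arrest, probably because feeble Spo11 continues making breaks. Some severe alleles rise from rare partial synapsis to some complex in nearly all nuclei, while others hardly benefit. Treating them identically therefore won't preserve their ranking, and the wild type, whose recombination barely changes, won't warn you.

Take the second design. Pilot each NDT80 strain around 30 hours and harvest when Red1-positive nuclei and synapsis peak. Red1 disappears by the first division, so it gives you the stage matching that you wanted from arrest. Score at least 100 Red1-positive nuclei, count two or more Zip1 lines as synapsis, and confirm the order at neighbouring times.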